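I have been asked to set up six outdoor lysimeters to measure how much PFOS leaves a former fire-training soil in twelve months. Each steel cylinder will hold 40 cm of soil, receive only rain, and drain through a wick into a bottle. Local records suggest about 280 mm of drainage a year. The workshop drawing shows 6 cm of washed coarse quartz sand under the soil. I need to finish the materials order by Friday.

Before I order that sand, I should work out how much water it takes to carry PFOS through it. Quartz sorbs little, but the wick will drain the bed, and PFOS collects at air-water interfaces. Clean sand would store what the soil releases, and my bottles would understate leaching.

First I need the operating water content θ, from the sand's retention curve, the flow rate and the wick suction. I will use 0.07 provisionally.

Next comes interfacial area, A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation, with water density ρ, gravity g and surface tension γ. Coarse sand this dry gives about 43 cm⁻¹.

The drainage needed for breakthrough is D = L(θ + KA), where L is thickness and the interfacial partition coefficient K is about 0.15 cm for PFOS below 1 mg/L. That gives 6 × (0.07 + 0.15 × 43) = 39 cm, or 390 mm. At 65 mm per centimetre, this thin bed could hide my whole year.

These values rest on thin evidence, so I also try K from 0.03 to 0.6 cm, which gives roughly 80 to 1,550 mm. I want D below about a tenth of total drainage, or 28 mm. Even the most favourable case fails.

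I will therefore order fine stainless mesh and perforated plates, and rest the soil directly on them. If a bed proves essential, I will use minimal coarse gravel. Keeping the sand would mean modelling its retention and running longer.

The mesh design is unproven, so I will compare PFOS and bromide breakthrough in a spare assembly at realistic unsaturated flow. A generous flush could pass misleadingly. I will avoid saturated packing, and I will not take a small early peak for the main breakthrough. At the end, I will extract any underlayer with its pore water and add it to the mass balance with soil and leachate.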